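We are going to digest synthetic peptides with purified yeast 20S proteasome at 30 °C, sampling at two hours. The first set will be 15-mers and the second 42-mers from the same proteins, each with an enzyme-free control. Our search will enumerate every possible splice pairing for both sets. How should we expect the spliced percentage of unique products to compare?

One might fear that the software will omit pairings from the bigger substrates, but your search is exhaustive. What catches my eye is that each percentage pools different kinds of item, and the design changes their mix. A score can then favor one condition merely through how its items are arranged. In vision experiments, a sorting task that puts all the barely visible items in one category scores higher, probably because seeing nothing hints at the answer, and it gets mistaken for better processing.

Your 15-mers may have their own built-in advantage, since more of their products will carry an original end. With constitutive proteasome, such products are about half spliced, compared with roughly 13% for the interior. Short peptides can approach half spliced overall, while those near 40 residues give around a fifth. I would therefore expect your 42-mers to score lower despite their extra pairings, without their sequences being any less spliceable. For the yeast enzyme this is a suspicion, and I trust the direction more than the numbers.

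To settle it, calculate terminal and internal spliced shares separately for every substrate, along with the fraction of products that are terminal. That fraction should drop with length while the two shares stay fairly steady. Before counting, look for faulty precursors in the starting material and remove products with matching junctions, because digested impurities can pass for splicing without appearing in your controls. Repeat important identifications on independently made substrate.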